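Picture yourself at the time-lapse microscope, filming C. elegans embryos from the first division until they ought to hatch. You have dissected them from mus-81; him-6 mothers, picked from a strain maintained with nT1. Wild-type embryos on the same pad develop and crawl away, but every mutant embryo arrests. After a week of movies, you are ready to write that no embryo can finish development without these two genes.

Before you write that, consider the grandmothers. They carried nT1, and a balancer can influence apparent viability even after it is gone. Another week of filming would share that history. So balance mus-81 over hT2, keep him-6 homozygous, and film embryos from the first balancer-free daughters. Expect somewhat under a fifth to hatch. We don't know why, and comparisons are scarce, so check by propagating and genotyping survivors and trying another allele. Whenever everything dies, name the balancer, and confirm through a different one before blaming the genotype alone.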